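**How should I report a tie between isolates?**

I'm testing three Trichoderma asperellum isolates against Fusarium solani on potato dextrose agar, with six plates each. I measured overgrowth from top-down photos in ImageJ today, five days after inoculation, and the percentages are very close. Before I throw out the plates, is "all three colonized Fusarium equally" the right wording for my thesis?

Your photos are top-down, and your host is Fusarium, which Trichoderma can enter from underneath, along the agar. That growth would be invisible, as could differences in density, so you can only claim similar coverage.

Keep those plates. Remove each complete Fusarium colony with its overgrowth and lowest layer, weigh and homogenize it, and extract a weighed subsample. Quantify a single-copy target by absolute qPCR using Trichoderma-specific primers. Multiply copies per reaction by the dilution factor, elution/template volume and harvest/subsample mass, then compare isolates on the log10 totals.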